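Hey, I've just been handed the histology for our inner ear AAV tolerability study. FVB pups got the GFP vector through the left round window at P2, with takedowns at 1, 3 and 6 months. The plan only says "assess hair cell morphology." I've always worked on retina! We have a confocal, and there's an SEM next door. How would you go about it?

I'd make confocal whole mounts the main readout, counting surviving inner and outer hair cells along the cochlea, and use SEM on a subset for bundle damage. It's much like retinal flat mounting with a harder dissection, so practice on spare ears first. Aim for about six animals per group per age. Vehicle-injected littermates are the best control, because vector can reach the opposite ear in pups. If possible, record ABRs before each takedown.

Get the temporal bones out quickly, remove the stapes, nick the apex and gently flush 4% PFA through the windows. Fix for two hours at room temperature, then decalcify in 120 mM EDTA for two to four days. Dissect the turns, trimming off the lateral wall and tectorial membrane. Stain with anti-myosin VIIa at about 1:200, phalloidin and DAPI, leaving green free for GFP.

Map the pieces at low power and take stacks at the 8, 16 and 32 kHz positions, plus the extreme base, where injection trauma is likeliest. You should see one row of inner and three rows of outer hair cells. Count present, missing and GFP-positive cells per 200 µm, treating each animal as one replicate. Score survival with the GFP channel hidden so you stay blind.

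For SEM, allocate about three separate injected ears per group, prioritizing six months. Fix immediately in 2.5% glutaraldehyde in cacodylate with 2 mM calcium chloride, then have the core help with osmication, critical point drying and coating. Score missing, fused or splayed stereocilia. Process controls in the same batch, since slow fixation causes blebs that mimic toxicity, and include age-matched uninjected FVB mice to reveal background changes in the strain. In FVB/NJ, the inner hair cell's cuticular plate, which anchors the bundle, can normally enlarge and develop a small knob by about four months, so check your six-month controls before calling that toxicity.

If animals are limited, drop the SEM, as phalloidin shows gross bundle damage. If you have extras, add mid-modiolar sections to check for inflammation and spiral ganglion loss. Get these endpoints written into the plan before the first takedown.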